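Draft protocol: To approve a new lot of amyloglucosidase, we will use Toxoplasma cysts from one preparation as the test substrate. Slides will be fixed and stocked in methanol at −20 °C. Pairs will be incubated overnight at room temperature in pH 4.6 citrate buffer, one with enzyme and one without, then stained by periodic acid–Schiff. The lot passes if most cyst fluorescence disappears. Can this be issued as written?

Comments: A reader's first fear may be that a night in acidic buffer will itself reduce staining, but the enzyme-free partner accounts for that.

My concern is that this test measures a loss, while the starting signal depends on an earlier preservation step. Anything that lowers the starting level leaves less room above background, making complete and partial removal harder to tell apart.

The starting level here is the amylopectin fluorescence of the undigested slide. Cysts fixed and stored in methanol are fainter than those fixed in paraformaldehyde and held in buffer, a qualitative observation that has no explanation yet. Relative differences may well remain visible, as trends across infection do. With a weak control, however, a good enzyme lot could give an unconvincing drop and be rejected.

Amylopectin does not dissolve in water, so the stock needs no alcohol to hold it in place. Prepare it for strong fluorescence as follows.

1. Fix the deposited cysts for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS).
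2. Keep the slides in PBS at 4 °C. Their shelf life is unknown, so compare short and long storage before relying on old stock.
3. Digest one slide of each pair with 10–25 units of enzyme, and incubate the other in buffer alone.
4. Stain and image the pair together, always using partners with the same fixation and storage history.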